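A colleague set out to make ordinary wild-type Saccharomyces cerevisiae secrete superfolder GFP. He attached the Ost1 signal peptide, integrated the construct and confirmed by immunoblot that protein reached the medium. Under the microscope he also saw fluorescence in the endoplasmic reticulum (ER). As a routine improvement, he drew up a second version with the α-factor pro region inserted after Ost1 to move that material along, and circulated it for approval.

He should keep his first construct. A strain with a visible ER pool can secrete more than one without, so the image does not show that export limits yield.

The insertion would speed ER exit, and the cleared ER might look like success. Yet in this host he should expect less GFP outside, because the hybrid suffers heavier diversion to the vacuole by the receptor Vps10. Nor does he need the pro region's main benefit, which is rescuing this GFP's posttranslational ER entry. Ost1 brings it in during translation.

His next step should be to stain with FM 4-64 and look for vacuolar GFP. If it is there, he can remove domain 1 of Vps10, confirm that carboxypeptidase Y remains intracellular, and blot medium and cells from single-copy integrants.

His proposal would be reasonable in Pichia pastoris, and possibly for another fluorescent protein. Because laboratories disagree on rankings across proteins, he should test any replacement by running Ost1 alone, the hybrid and the complete α-factor leader together, scoring both secreted amount and correct cleavage.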